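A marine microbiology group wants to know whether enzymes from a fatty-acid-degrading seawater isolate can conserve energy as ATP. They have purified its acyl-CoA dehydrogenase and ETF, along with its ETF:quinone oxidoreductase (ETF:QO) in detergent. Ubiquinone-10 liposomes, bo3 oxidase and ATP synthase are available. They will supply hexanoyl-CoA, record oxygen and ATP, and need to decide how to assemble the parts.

Oxygen uptake counts electrons reaching the oxidase. ATP depends on where the translocated protons return. At steady state:

proton flow through synthase = proton translocation − leak.

Acyl-CoA drives translocation slowly, so modest leakage can erase ATP production while respiration continues. ETF:QO added to finished vesicles can impair synthesis from roughly 0.5 µM, probably by increasing that leak. Whether detergent or insertion is responsible is unsettled, but incorporating the enzyme before detergent removal addresses both, because the membrane seals afterwards.

The procedure follows. Expose 400 µL of liposomes (10 mg/mL) to 0.5% cholate for 10 minutes on ice. Add, sequentially, about 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO. Keep at 4 °C for 15 minutes in 500 µL. Desalt cold, sediment at 100,000 × g for one hour and recover in 200 µL.

Each term then needs a check. Hexanoyl-CoA-dependent oxygen uptake confirms the electron supply for translocation. Matching ATP from NADH and NDH-2, with and without incorporated ETF:QO, argues against extra leak. Gramicidin-sensitive ATP reports gradient-driven synthesis.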